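This method is for averaging nucleosome occupancy over an inherited catalogue of cryptic unstable transcripts (CUTs), which accumulate when the exosome subunit Rrp6 is lost. In S288c budding yeast, averaging the whole tiling-array catalogue gives a mild 3′ dip that comes mainly from a minority of entries, the roughly one fifth that RNA-seq does not recover. CUTs called from RNA-seq show no distinct 3′ depletion.

The dip probably reflects misclassified transcripts. As a group, unrecovered entries have comparable wild-type expression but little stabilisation in rrp6Δ cells. Some can still be real CUTs, since RNA-seq calling also misses transcripts.

Retest the catalogue and split it before averaging. Use replicated, strand-specific RNA-seq from wild-type and rrp6Δ cells (GSE74028 provides S288c data). Normalise coverage per ten million mapped reads, average the replicates, and compute (rrp6Δ + 1)/(wild type + 1) at each nucleotide.

Segment this ratio with a hidden Markov model. One design has a background state and nine identical, sequential CUT states targeting roughly twofold or greater elevation. Remove calls due to snRNAs, snoRNAs, rRNAs or genotype differences between the strains, along with catalogue entries overlapping them. Merge the remaining same-strand calls within 450 bp, then drop those under 100 nucleotides or with mean mutant coverage in the lowest third of nonzero values. Count an entry as confirmed when a call overlaps it by at least 25% of either one's length.

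Plot confirmed and unconfirmed entries separately in 500 bp windows around each end. Compare their coverage and fold change to distinguish faint expression from lack of stabilisation. Replot with independently mapped 3′ ends and without entries near gene ends, to see whether boundaries or neighbours account for the difference.

Report a flat profile as showing no well-defined 3′ depletion. It may reflect how CUTs terminate, through Nrd1-Nab3-Sen1, but variable or imprecisely located ends could instead be blurring real depletion.

The minority's effect holds for the S288c array catalogue retested with poly(A) RNA from rich medium, and the flat 3′ profile extends to Σ1278b and Saccharomyces paradoxus. The whole catalogue is adequate for showing 5′ depletion, which persists in freshly called CUTs. For other catalogues, including sequencing-based ones, or other signals or conditions, split anyway when suitable data exist. Before paying for new sequencing, check a sample of entries for stabilisation by strand-specific RT-qPCR.

By default, describe the class from confirmed entries, report the rest separately, and treat any feature concentrated in unconfirmed entries as doubtful.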